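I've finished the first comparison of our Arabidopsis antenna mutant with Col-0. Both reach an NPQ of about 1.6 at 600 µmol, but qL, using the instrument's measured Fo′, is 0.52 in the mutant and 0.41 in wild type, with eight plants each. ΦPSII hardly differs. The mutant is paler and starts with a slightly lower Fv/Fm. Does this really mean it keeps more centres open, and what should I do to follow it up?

Possibly, but qL alone doesn't establish it. At equal ΦPSII, your higher qL is mathematically equivalent to an Fv′/Fo′ about 21% lower. With equal NPQ, a starting Fv/Fm of 0.79 against 0.83 would account for all of that. Centres could really be more open because a smaller antenna delivers less excitation, or background fluorescence from uncoupled antenna or PSI could be inflating qL.

I'd follow up in this order:

- Compare qP from your existing traces. A constant background cancels out of qP, so a higher value supports more open centres, while an unchanged one points to background. Antenna connectivity also affects this comparison.
- Measure leaf absorptance, ideally with an integrating sphere. Run steady-state light curves at about 100, 300, 600 and 1,000 µmol, alternating genotypes, and plot qL against absorbed light. Converging curves suggest that the mutant simply absorbs less.
- Compare fluorescence rise times in DCMU-infiltrated leaves. A slower rise indicates a smaller functional PSII antenna.
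- If background looks likely, use 77 K emission spectra to look for uncoupled LHCII near 680 nm.

Check that your far-red brings Fo′ to a plateau in both genotypes, since antenna mutations can alter PSI excitation. For now, report higher qL at equal incident light, with Fv/Fm alongside it.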